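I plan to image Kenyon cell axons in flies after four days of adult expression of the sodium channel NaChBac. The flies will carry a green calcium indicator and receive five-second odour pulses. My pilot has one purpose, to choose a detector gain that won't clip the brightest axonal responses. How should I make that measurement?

**Best answer:** You have a signal with more than one possible origin, and such signals can hold steady after one origin fails. The protein vinculin, similarly, stays shut when one of its two internal latches is weakened.

That misleads only if you use the outcome to judge a particular route. After four days of NaChBac, axonal calcium looks normal although spikes have nearly vanished, probably because slow depolarisations and compensation sustain it. This may well happen in your flies. However, you only need to know how bright the axons get, and a detector clips at the same brightness whatever let the calcium in.

Simply image the axons on day four with your strongest odour, at the intended laser power. Check several flies of each genotype, leave headroom above the brightest peak, and keep that gain throughout.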